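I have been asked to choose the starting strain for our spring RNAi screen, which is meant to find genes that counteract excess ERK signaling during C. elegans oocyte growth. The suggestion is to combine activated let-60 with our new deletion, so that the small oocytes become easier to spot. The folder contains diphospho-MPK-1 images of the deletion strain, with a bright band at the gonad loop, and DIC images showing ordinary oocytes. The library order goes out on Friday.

The whole screen assumes that this deletion strengthens the Ras phenotype, and a bright loop cannot tell me that. Loss of rskn-1 also brightens the loop and spares the oocytes, yet it suppresses activated let-60 and worsens weak mpk-1. If ours does likewise, I would be erasing the phenotype we intend to screen.

Ras-driven small oocytes are attributed to premature activation in early pachytene, so I need that region scored separately from midpachytene, the loop and proximal oocytes. I will prelabel mutant and wild type with different marker antibodies, stain them together, and image one slide at the wild-type exposure.

The crosses matter most. I will put the deletion into activated let-60 and weak mpk-1, then compare oocytes with those of the single mutants at 20 and 25 °C. If it worsens the first and relieves the second, it acts as an inhibitor and the proposed strain makes sense. If the reverse happens, it promotes this output, and I will screen with let-60 alone. We can order the library on Friday, but the strain choice must wait.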